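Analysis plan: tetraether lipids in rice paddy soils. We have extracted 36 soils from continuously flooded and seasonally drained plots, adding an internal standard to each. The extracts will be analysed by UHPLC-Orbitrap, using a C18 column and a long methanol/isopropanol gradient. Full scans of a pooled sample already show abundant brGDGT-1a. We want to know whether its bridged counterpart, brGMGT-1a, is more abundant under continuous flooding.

The primary search for brGMGT-1a (m/z 1019.994) will cover the minute following the brGDGT-1a apex (m/z 1022.010), tail included. We expect two maxima, roughly 0.4 and 0.7 minutes after that apex. Bridged isoprenoid tetraethers precede their unbridged forms on C18, but a window based on that behaviour would probably miss our branched target. The remaining trace will be inspected afterwards.

Ions will be extracted at about 3 ppm to limit isotope interference between the overlapping compounds. Every candidate will undergo MS/MS, because brGDGT-1b has the same formula. We will accept peaks in which loss of a whole alkyl chain is suppressed.

The expected offsets come from one method applied to marine material, so spacing and splitting may differ in soil. We will measure our own offsets and check assignments by running a characterised extract containing brGMGTs in both normal and reversed phase.

Both confirmed peaks will be integrated, with protonated, ammonium and sodium ions summed and normalised to the internal standard. These values will serve only for comparisons between samples.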